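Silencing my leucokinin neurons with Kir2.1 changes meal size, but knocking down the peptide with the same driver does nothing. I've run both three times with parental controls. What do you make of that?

My first suspicion is incomplete knockdown, since a little remaining peptide can be enough. I'd work through the possibilities in this order:

1. The RNAi may be weak. Stain for leucokinin alongside controls at identical settings. If signal remains, add UAS-Dicer-2 for a long hairpin, or try an independent line.
2. Another transmitter may carry the effect, because Kir2.1 suppresses release of everything. If staining is gone and Lk null mutants eat normally, screen candidate cotransmitters.
3. Kir2.1 may disturb development. Add tub-GAL80ts, rear at 18°C and shift adults to 30°C for two to three days, with controls shifted too.

Lk and Lkr mutants tend to take larger, less frequent meals. If silencing does the same, that favors weak RNAi, so include a mutant in your next run.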